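Antithrombin can stop binding to cells after one sulfate-adding enzyme is deleted, although most of the 3-O-sulfate on their heparan sulfate chains remains. The protein recognises only certain arrangements of that modification. Mass spectrometry reveals others.

Likewise, primers for the reference parC gene of the cattle bacterium Mycoplasma bovirhinis overlook a divergent second version, so mutations confined to it go unseen. In both cases, a probe for one variant is trusted to cover the family.

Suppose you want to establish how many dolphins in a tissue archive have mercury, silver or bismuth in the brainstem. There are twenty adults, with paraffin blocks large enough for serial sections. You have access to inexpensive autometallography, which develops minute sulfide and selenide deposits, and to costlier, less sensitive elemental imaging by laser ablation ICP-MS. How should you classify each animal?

The question covers every form of a target, while one available test responds to a subset. Relying on it would turn unrecognised forms into negatives.

| Probe | Recognises | Overlooks |
|---|---|---|
| Antithrombin | Certain sulfated motifs | Other motifs |
| Reference primers | Ordinary parC | Its divergent version |
| Autometallography | Reactive inorganic deposits | Other metal compounds |

Staining alone could therefore undercount animals. The match has a limit, though: simply switching to the broader detector would lose deposits too sparse for ablation.

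In human locus ceruleus, limited evidence puts metal, mainly silver, in half or more of stain-negative cases, probably owing to chemical form. For dolphins this is only a suspicion. Test it by applying both methods to adjacent sections from all twenty, with neither screening for the other. Score them independently and report all four combinations. Where both are positive, treat mapped metals as candidates. Pretreat another section with potassium cyanide, using cyanide safety procedures, and stain it. Disappearing grains would support silver, and persistent ones mercury or bismuth.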